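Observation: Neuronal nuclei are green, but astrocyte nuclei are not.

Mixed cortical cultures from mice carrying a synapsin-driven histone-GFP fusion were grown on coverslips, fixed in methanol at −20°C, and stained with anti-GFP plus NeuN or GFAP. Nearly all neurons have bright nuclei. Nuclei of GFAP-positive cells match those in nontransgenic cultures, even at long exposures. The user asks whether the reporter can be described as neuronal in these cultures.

Assessment: This pattern deserves suspicion in aldehyde-fixed brain, where crosslinking probably conceals GFP from the antibody and astrocytes can look negative despite expressing it. Such tissue calls for comparing heated sections with unheated neighbors. These coverslips, however, were fixed only in methanol, which precipitates proteins without forming aldehyde crosslinks. Heat retrieval has no such links to undo.

Action: Keep the existing protocol. Set the cutoff from the nontransgenic cultures, calculate the GFP-positive fraction for each marker, and report expression as neuronal, with none detected in GFAP-positive cells.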